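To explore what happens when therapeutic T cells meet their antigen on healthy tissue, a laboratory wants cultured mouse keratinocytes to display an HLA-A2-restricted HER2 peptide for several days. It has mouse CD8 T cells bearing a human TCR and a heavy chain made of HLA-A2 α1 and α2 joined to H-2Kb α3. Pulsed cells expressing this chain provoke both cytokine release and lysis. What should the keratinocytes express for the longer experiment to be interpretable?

Cytokine release and lysis are the last events in a chain: peptide is supplied, the complex reaches the surface, its shape is recognized, and the T cell responds. A break anywhere gives the same negative result, so the design follows from securing each link.

1. The response to pulsed cells shows that the receptor and untethered heavy chain work. Keep this control, pretreating with IFN-γ if surface HLA is low and washing before coculture.

2. Pulsed peptide dissociates, and whole antigen depends on mouse processing and loading, which may fail even with a ubiquitin tag. Therefore tether peptide, β2m and heavy chain together.

3. Tethering guarantees supply but leaves shape uncertain. Mouse cells suggest mouse β2m, and convention suggests Y84A or a Y84C-linker disulfide. Yet in this chimera those combinations can produce no response. The human domains may be unstable with mouse β2m, or the substitutions may disturb presentation.

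4. Since either explanation could hold, address both. This is the choice that matters most: use human β2m, preserve Y84, and include H74L for its reported stabilization of peptide binding. Positions refer to the mature chain.

5. The reading frame thus runs from the human β2m leader through the epitope, a 15-residue glycine-serine spacer lacking cysteine, mature human β2m and a 20-residue glycine-serine spacer to the anchored chimera.

6. Mouse keratinocytes have no human β2m of their own, so staining for it reports surface trimer.

7. Surface protein may still go unrecognized. Measure lysis and cytokines beside a matched irrelevant-epitope construct, including undiluted supernatant to catch faint signals.

8. Tethered antigen may be unnaturally plentiful, so add a barely binding TCR to reveal exaggerated reactivity. Even specific lysis cannot show that real skin presents the peptide.

The argument gives a starting design with thin evidence behind it, and keratinocytes need their own validation. It does not identify which change restores recognition: H74L might be unnecessary, and Y84A might work with human β2m. If step 7 fails, vary these factors separately and select by specific T-cell response.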